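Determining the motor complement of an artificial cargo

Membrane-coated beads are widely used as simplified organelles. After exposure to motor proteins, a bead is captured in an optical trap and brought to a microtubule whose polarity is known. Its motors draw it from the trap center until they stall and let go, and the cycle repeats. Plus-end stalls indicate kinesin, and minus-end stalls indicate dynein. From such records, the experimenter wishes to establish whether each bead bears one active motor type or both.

A bead must be examined in several orientations. At a diameter of 500 nm, about nine-tenths of its surface is out of reach of the microtubule, and a long series of one-way stalls describes only the motors engaged on the remainder. Scoring from that series can miss most beads that bear both types. The likely reasons, which remain unproven, are that the bead rotates little and that diffusing motors pass the contact zone too quickly to attach.

1. Position the bead, wait about 45 seconds for activity, and log the direction of several stalls.
2. Withdraw it from the microtubule and the coverslip.
3. Interrupt the trap briefly, keeping the bead in sight as thermal motion turns it.
4. Recover the same bead and record on the same microtubule.
5. Continue until clear stalls have appeared in both directions or the planned number of placements is reached.

The unit of evidence is the active placement, however many stalls it contains. Estimate p, the probability that a bead with both motors pulls plus-ward, from the one-way first placements. A population made up entirely of such beads should show a reversing fraction of 2p(1−p) at the second placement, while single-motor beads never reverse. Choose the number of placements n so that pⁿ + (1−p)ⁿ, the probability of missing a motor, is under 0.05. This requires six at p = 0.5 and fourteen at p = 0.2. These are calculated values that presume comparable beads and independent placements.

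Confirm the assignments with an inhibitor that leaves the other motor free. Under the dynein inhibitor ciliobrevin, beads with concealed kinesin should remain motile and travel plus-ward. Kinesin tail peptide can apparently anchor beads instead, so try drawing motionless beads away with the trap before interpreting them.

Use one bead size throughout, as size affects spontaneous reversal. Experience is limited to simple membranes on latex, so measure reversal rates for each new system. Cargo that already pulls both ways needs no reorientation.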